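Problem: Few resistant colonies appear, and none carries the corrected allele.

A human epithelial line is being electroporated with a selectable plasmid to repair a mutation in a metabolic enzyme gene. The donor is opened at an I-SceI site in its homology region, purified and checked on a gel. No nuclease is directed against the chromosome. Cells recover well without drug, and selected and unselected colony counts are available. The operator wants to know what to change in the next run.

The usual response is to digest more plasmid and repeat, which assumes that ends made in the tube are helping. They can hurt. In electroporated fibrosarcoma cells, pre-cutting can reduce stable integration about threefold relative to cleavage inside the cell, and targeting can vanish. Linearization does help in many other systems, so test your epithelial line.

1. Combine 10 micrograms of intact donor with about 13 micrograms of vector encoding nuclear-localized I-SceI in 0.8 mL.
2. In parallel, deliver digested donor and intact donor without nuclease. Balance DNA mass with empty vector.
3. Select at several densities, and seed about 500 cells per condition without drug to obtain plating efficiency.
4. Divide resistant colonies by the product of cells seeded and plating efficiency. Check both junctions by PCR before choosing a condition, because most integration is random.

If targeted clones appear but remain uncorrected on sequencing, inspect the donor map. Changes within a few hundred bases of the cut are often lost. As a tentative starting point, relocate the cut about 1 kb from the correction, with homology on both sides.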